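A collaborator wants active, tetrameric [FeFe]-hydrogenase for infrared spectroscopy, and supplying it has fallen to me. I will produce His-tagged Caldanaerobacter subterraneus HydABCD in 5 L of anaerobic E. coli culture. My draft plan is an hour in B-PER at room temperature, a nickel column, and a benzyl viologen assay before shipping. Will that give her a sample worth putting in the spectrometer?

Protein yield can hide a nearly inactive preparation: HydABCD purifies after B-PER but barely works. Sonication in protective buffer gives upwards of forty times the hydrogen-oxidising activity. My own hunch is detergent damage, but I won't drop ingredients on a hunch. A related enzyme would need a split-pellet lysis comparison and a trial of fresh dithionite. For hers, I'll use nitrogen-saturated 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, add lysozyme and DNase I, flush with argon throughout, and sonicate at 20% amplitude, 5 seconds on and 5 off, for 40 minutes overall.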